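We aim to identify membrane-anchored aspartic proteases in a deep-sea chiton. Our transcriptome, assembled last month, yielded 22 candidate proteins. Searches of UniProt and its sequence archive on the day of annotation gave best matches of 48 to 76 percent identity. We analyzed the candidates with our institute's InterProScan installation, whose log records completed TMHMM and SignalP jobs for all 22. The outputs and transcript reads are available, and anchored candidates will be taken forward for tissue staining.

The existing InterProScan output will be used for classification. Missing helices can be misleading when a query exactly matches a UniProt entry and receives stored results that lack licensed predictors, as apparently happened on the web service around 2013. None of our candidates has an exact match, and the log shows that both predictors ran. No repeat prediction or sequence editing is needed.

1. We will confirm the aspartic peptidase domain in each candidate and record its boundaries. Helix and signal peptide coordinates will be taken from the same output and entered in one table.

2. We will assess completeness by aligning each protein with full-length homologs and inspecting its transcript for a plausible start codon, a stop codon and read support at both ends. This check will receive the most attention, because a truncated assembly is the likeliest way to miss an anchor in this dataset.

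3. We will use length as supporting evidence. Anchored BACE-like proteases are roughly 100 residues longer than soluble cathepsins, although the peptidase domain makes up most of both. A short candidate that otherwise resembles BACE will have its transcript examined for a missing end.

4. We will interpret each helix according to its location. A C-terminal helix following the catalytic domain will count as support for anchoring. An N-terminal helix that overlaps a predicted signal peptide will not by itself count as an anchor.

5. We will assign one of three labels. Candidates with a supported anchor will be "predicted anchored", and complete candidates without one will be "predicted soluble". Incomplete candidates without an anchor will be "undetermined" until their ends are recovered.

The final table will give each label with its supporting coordinates and the software versions. Proteins in the predicted anchored group will proceed to tissue staining.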